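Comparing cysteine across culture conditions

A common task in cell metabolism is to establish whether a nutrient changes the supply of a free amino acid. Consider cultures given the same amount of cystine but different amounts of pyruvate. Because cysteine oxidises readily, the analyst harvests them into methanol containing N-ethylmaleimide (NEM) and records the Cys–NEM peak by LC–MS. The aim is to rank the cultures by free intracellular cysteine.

The nutrient being varied is a carbonyl compound that forms a reversible thiazolidine, 2MTDC, with cysteine. Capping the free thiol drives this equilibrium backwards, even under mild conditions. Cys–NEM consequently measures total available cysteine, and cultures with very different free pools may look identical.

The ranking requires a product that forms before harvest and does not revert. The thioethers 1DC and 3GC, which arise from cysteine and the triose phosphates, meet this need. Extract washed cells in 80% methanol without NEM, scale the final volume to cell volume, and separate by HILIC. Confirm both peaks ([M−H]⁻ 192.0336) against labelled standards, and express each analyte-to-standard ratio relative to the control. A decline, accompanied by increased 2MTDC in unspiked extract and sustained Cys–NEM in parallel wells, points to sequestration.

Triose phosphates and conjugates in the medium must also be measured, because reduced glycolysis or increased export can cause a decline too. The readout is cumulative and gives no concentration. Its validation is limited, so each new system should be checked with a cystine titration.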